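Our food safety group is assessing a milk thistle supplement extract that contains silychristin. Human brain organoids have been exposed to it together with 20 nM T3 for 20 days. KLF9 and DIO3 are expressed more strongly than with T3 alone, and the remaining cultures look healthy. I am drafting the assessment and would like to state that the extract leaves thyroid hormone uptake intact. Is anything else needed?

Yes, because silychristin itself can produce that increase during chronic T3 exposure, as can deiodinase inhibition. Uptake may still be impaired.

Measure T3 two days after completely renewing the medium. Divide by T3 in matching organoid-free wells and subtract from one. If the extract lowers this depletion relative to T3 alone without damaging tissue, report interference with hormone handling. Also quantify 3,3′-T2 and 3′-T1. An unaltered T2 / (T2 + T1) then implicates transport, whereas a markedly higher value implicates deiodination. This interpretation is unvalidated for extracts, so run pure silychristin and iopanoic acid alongside.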